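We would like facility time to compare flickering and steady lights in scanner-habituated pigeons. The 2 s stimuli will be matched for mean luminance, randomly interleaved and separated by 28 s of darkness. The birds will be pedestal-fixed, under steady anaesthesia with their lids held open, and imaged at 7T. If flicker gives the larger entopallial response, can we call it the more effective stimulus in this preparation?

Unequal light delivery would be the obvious objection, but you have matched mean luminance. Long, dark sessions with nothing to do raise another, because an idle animal may stop attending. Awake, habituated pigeons shut their eyes and doze, probably weakening the average, which is why they are kept off water overnight and given a sip with each light.

That problem requires a bird that has wakefulness to lose and control of its eyelids. Yours will have neither, so both stimuli will reach the retina under the same conditions, and a reward would have nothing to sustain. A reliable difference would support your conclusion for the anaesthetised preparation. We can book the sessions with passive presentation, just as you describe.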